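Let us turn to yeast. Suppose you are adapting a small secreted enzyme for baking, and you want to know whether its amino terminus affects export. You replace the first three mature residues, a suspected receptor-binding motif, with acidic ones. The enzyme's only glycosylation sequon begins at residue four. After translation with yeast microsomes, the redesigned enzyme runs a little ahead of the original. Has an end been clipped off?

Before hunting for a protease, ask whether something was never added. Acidic residues between the cleavage site and a nearby sequon can prevent glycosylation, although the sequon and cleavage are both fine. That costs 2–3 kDa. The original can be glycosylated even if a receptor binds right beside the site during translation.

Now, the evidence is thin, labs disagree, and some acidic mutants keep their sugar, so you must test this in yeast. Turn the acceptor asparagine into glutamine in both enzymes and in an uncleavable version. Use proteinase K to remove untranslocated chains, and resolve the survivors together on a long gel.

Does your redesign match both cleavable standards, below the original? Then it is cleaved and unglycosylated. Does it trail its own standard? Then it has a glycan. If the standards differ, the uncleavable version helps separate charge from cleavage failure. Confirm with Endo H, which shifts only glycosylated chains.

If the sugar is missing, show that the glycan-free original still binds and is secreted, and compare your two termini in that background.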